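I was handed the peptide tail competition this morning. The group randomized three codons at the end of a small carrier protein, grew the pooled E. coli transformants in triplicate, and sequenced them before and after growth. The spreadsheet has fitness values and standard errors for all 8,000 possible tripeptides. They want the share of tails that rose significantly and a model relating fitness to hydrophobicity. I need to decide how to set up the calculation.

Do I need to group similar sequences? That matters with long random peptides, where near matches betray a shared founder whose mutants have multiplied its rows. Here every possible tripeptide already has exactly one row. Neighbors are inevitable, and mutation cannot add entries. Merging them would just chain the whole set together and erase real differences.

I'll keep the tails separate, divide significant risers by 8,000, and fit fitness against hydrophobicity with weights of 1/SE². My summary will explain that rising means doing better than the population mean.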